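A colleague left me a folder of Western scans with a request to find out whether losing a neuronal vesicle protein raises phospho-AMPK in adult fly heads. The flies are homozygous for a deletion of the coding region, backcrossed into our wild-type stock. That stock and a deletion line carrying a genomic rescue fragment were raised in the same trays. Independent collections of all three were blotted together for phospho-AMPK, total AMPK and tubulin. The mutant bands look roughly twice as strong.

A doubling would give me pause if the gene had been silenced by neuronal RNAi, since a driven hairpin can produce that much without any target. I would then want a driven non-targeting line for comparison. These flies lost the gene by deletion and express no hairpin, so the matched wild type is the right baseline.

I will quantify phospho-to-total ratios, verify loading, and estimate mutant over wild type with a confidence interval. If the increase holds and the genomic fragment reverses it, I will attribute it to the gene.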